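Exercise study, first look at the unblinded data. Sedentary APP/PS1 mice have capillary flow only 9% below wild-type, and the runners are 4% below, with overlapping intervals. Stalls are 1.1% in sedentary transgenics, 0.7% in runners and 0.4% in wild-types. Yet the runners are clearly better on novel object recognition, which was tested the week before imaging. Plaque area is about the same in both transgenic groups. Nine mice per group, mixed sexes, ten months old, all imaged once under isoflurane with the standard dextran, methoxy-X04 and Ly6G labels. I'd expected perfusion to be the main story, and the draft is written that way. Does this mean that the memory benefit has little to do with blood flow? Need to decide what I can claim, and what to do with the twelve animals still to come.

No, these data can't tell you that, partly because your Ly6G label may have compressed the differences. Even around 0.1 mg/kg, anti-Ly6G can raise flow in amyloid mice, probably by weakening neutrophil adhesion. Mice with the most stalls have the most to gain, so equal dosing could shrink both the sedentary deficit and the benefit of running. The evidence at this dose is mixed, so test it in your mice. Check the dose and timing in your records, and see whether stalls fall with time since injection.

The data don't support perfusion as the main story either. Runners recovered about half the flow deficit and over half the excess stalling, but a five-point flow difference is probably too small to resolve with nine mice per group. Isoflurane also dilates cerebral vessels, and resting cortical flow says little about hippocampal perfusion or responses during a task. Exercise could also be helping through plasticity, neurogenesis or reduced inflammation.

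I would rewrite around the behaviour: running improved object recognition without a detectable change in plaque area, while flow and stalling shifted towards wild-type values but remain inconclusive. Report the deficits as measured after anti-Ly6G and as probable underestimates. Test runners against sedentary transgenics directly, with mouse as the unit and sex as a covariate, because overlapping intervals are not a test. Check total exploration time too, since runners may simply explore more. Don't claim mediation or its absence.

Twelve more animals won't settle mediation, so use them to find out whether the measurement hides a difference. Keep the planned allocation and behavioural testing. If your approval and windows allow, habituate them and image awake with dextran alone, counting stalls as stationary shadows and adding whisker stimulation to test neurovascular coupling. Then image the same vessels under isoflurane, before and after Ly6G labelling, with a vehicle injection first to gauge drift. Use your original dose and timing, and test whether the rise differs among groups. Only that last condition approximates your original protocol and can be pooled, cautiously, with cohort as a factor. Report the pre-antibody values as the untreated deficit. If awake imaging isn't feasible, keep the comparison before and after antibody as the priority.

Write the analysis plan now, keep scoring blind and disclose the interim look. Save hippocampal tissue for doublecortin, synaptic markers and soluble amyloid beta, so that you can examine other explanations without another cohort.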